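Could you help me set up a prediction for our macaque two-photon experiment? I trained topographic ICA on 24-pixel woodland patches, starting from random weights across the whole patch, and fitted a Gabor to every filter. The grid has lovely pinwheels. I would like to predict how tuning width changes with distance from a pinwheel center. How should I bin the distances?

Your filters could settle anywhere in the patch, so nothing enforces global retinotopy. Far-apart grid clusters may view one location with orthogonal orientations, whereas macaque domains sit on a smooth map of the visual field. Before binning, plot every well-fitted unit at its Gabor center, colored by orientation and unsmoothed. Test whether similar orientations cluster more than they do when shuffled among those same centers. Expect a salt-and-pepper mixture, in which case distance from a grid pinwheel cannot stand in for distance from a cortical one. Build the prediction only if domains survive.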